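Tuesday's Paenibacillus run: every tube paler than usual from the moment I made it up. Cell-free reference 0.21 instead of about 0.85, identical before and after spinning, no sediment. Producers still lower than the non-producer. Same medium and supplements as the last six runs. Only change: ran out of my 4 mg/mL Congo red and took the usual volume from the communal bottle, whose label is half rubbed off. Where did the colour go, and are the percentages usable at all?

The colour most likely never went in. The reference is a quarter of normal, which puts the communal bottle at about 1 mg/mL (4 × 0.21/0.85), a common stock strength. Being pale from the start, with nothing spinning out, argues against precipitation.

Tuesday's ranking is usable qualitatively, provided every tube got the same stock. The percentages, even against that day's reference, shouldn't be pooled with the other six runs or rescaled. With less dye, the same cells can remove a larger fraction, strong producers may bottom out together, and blank errors matter four times as much.

To confirm it and recover:

- Make fresh 4 mg/mL stock, dilute it and the communal stock identically in medium, and read both against dye-free medium. Readings near 0.85 and 0.21 settle it.
- If both read low, check the pipette and the medium's pH. If both read normally, Tuesday was probably a volume slip.
- Repeat the run with the fresh stock. Four times the volume from the communal bottle would approximate the dose, but its age and solvent are unknown.

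Log Tuesday as a low-dye run, and from now on read the reference before inoculating, which catches this in a minute.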